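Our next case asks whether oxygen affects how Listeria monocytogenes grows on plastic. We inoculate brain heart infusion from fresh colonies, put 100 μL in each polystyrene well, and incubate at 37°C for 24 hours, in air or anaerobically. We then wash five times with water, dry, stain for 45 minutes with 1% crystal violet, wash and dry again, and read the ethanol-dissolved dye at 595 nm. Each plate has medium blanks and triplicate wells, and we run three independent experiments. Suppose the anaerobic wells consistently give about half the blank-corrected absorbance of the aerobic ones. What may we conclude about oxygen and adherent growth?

I first wonder whether 24 hours shortchanges the anaerobic wells. Listeria ferments the glucose in brain heart infusion readily at 37°C, so both cultures should reach stationary phase well before then. A simple lag is unlikely to explain a twofold gap, although fermentation may support a lower final cell density.

Next I consider what the handling does. Polystyrene can release a little dissolved oxygen, but that would narrow the gap. Five water washes remove loosely held cells, making attachment strength part of the measurement, but they should not lyse these thick-walled bacteria. Drying fixes what remains. Crystal violet stains dead cells, matrix and medium residue as well as live cells, and the blanks cover the residue. Ethanol extracts both sets alike. Dye retained per unit of biomass would have to halve to create this result, and I see no good reason to expect that.

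I would conclude that anaerobic incubation leaves roughly half as much wash-resistant, stainable biomass at 24 hours, so oxygen favours adherent growth under these conditions. Whether it does so through greater overall growth or through attachment specifically is a further question, which I would address by reading culture density before washing.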